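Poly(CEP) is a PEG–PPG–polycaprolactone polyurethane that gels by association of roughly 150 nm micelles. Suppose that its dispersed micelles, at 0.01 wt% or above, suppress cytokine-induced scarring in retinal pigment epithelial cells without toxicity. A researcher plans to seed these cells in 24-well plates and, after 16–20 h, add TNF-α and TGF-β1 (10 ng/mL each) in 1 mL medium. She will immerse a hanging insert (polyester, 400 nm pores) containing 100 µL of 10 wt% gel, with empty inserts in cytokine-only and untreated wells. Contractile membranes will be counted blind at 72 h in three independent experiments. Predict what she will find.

The gel is held together by reversible associations, so in excess medium it gradually sheds micelles and free chains. Could the filter hold them back? The 400 nm pores will slow 150 nm micelles but admit them, and free chains can cross and reassemble. The insert contains about 10 mg of polymer, whereas reaching 0.01 wt% in 1 mL takes only 0.1 mg. Just 1% therefore needs to cross, which is likely while the membranes are still developing over several days.

She should find contractile membranes in cytokine-only wells, markedly fewer or none beneath the gel, and essentially none in untreated wells. The protected cells should remain viable, showing suppression without direct gel contact.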